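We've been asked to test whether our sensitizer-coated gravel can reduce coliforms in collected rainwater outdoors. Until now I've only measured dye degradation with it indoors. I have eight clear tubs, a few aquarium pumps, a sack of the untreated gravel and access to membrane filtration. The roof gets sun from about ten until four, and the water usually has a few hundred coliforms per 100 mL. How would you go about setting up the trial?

I'd run four treatments in duplicate: coated and untreated gravel, each in sun and in darkness. You need the untreated pair because sunlight alone kills coliforms, while the dark tubs reveal attachment and dark toxicity. Repeat on at least three days with fresh rainwater, shuffling tub positions and treating days as your replicates.

Wash both gravels, soaking the coated one until no sensitizer shows in the rinse spectrum. Give each tub the same mass in a thin layer under about 5 cm of water, ideally 3 litres or more, from one well-mixed batch. Leave the sunny tubs open and cover the dark ones with foil, allowing ventilation. Circulate all eight with pumps if you have enough, using an RCD-protected supply. Otherwise, stir them all by hand on the same schedule.

Sample at ten, eleven, noon, two and four, recording temperature, water level and sunlight, plus starting turbidity and pH. Standing the tubs in shallow trays of water helps keep them matched and below about 35 °C, so heat doesn't confuse the result. Collect into sterile, dark bottles, keep them cool and filter within six hours. Filter 10 and 100 mL early on and 100 mL later, with a sterile blank. Chromogenic coliform agar at 36 °C for 21 to 24 hours gives both total coliforms and E. coli.

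Your starting counts let you demonstrate about 2 logs of reduction, so do a pilot day with one sunny pair. If both are clear by noon, sample every 15 to 30 minutes instead. If you need more range, spike with nonpathogenic E. coli to about 100,000 per 100 mL, with biosafety approval.

Plot log survival against accumulated sunlight and compare the slopes, reporting empty plates as below the detection limit. To isolate photosensitized killing, subtract each gravel's own dark log reduction from its sunny one, then take coated minus untreated. Coating can change how many cells stick, so comparing only the sunny tubs could understate or overstate the killing. Hold some final samples overnight in the dark and recount them, since injured cells can recover during storage.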